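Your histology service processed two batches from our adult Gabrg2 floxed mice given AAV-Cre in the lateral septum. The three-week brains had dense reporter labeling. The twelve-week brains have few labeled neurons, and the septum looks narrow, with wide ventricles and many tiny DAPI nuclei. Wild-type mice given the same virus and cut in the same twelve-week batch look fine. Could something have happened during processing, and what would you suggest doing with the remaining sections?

This looks most like real neuron loss with gliosis. Processing is unlikely to narrow the septum, enlarge the ventricles and add small nuclei while sparing wild-types in the same batch. Those controls also argue against Cre or viral toxicity alone, assuming the same lot and dose. Deleting Gabrg2 in adults weakens inhibition and can kill neurons over two to three months, so healthy three-week brains fit. Overexcitation is the likely cause, though susceptibility may differ between regions and these sections can't establish the mechanism.

I'd first stain one series for NeuN, Iba1 and GFAP, running three-week, twelve-week and wild-type sections together at matched levels. Fewer NeuN cells with dense glia would support degeneration. If neuron numbers are preserved, use an antibody against the reporter to check for faded fluorescence or reduced expression. Nissl staining is a good fallback if NeuN is ambiguous, since stressed neurons can lose it.

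Count neurons per whole septal section, blind to group, because shrinkage can disguise loss in density measurements. Measure septal and ventricular areas too, which your existing images may allow. Cleaved caspase-3 and Fluoro-Jade C are worth trying, but a negative result could simply mean you missed the period of death.

Keep spare free-floating sections in cryoprotectant at −20°C. Next time, collect brains at about five and eight weeks for caspase staining and neuron counts, so you can schedule behavior and recordings before degeneration begins. Include floxed mice given reporter-only virus, and watch for seizures. Meanwhile, treat any twelve-week behavior as potentially reflecting a septal lesion.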